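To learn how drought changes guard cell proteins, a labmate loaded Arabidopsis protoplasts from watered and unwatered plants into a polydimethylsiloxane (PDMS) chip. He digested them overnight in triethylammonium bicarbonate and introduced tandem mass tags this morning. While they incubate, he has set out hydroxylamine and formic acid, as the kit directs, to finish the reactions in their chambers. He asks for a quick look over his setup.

He should swap the hydroxylamine for Tris before continuing. The kit assumes tubes. In PDMS, his two reagents in succession can leave darkened channels and bubbles that push sample out of place.

He should add one third of the reaction volume of 200 mM Tris at pH 8, shake for an hour to allow for slow mixing, then double the volume with 10% formic acid. His buffer can stay. Support for this is only qualitative, so he should run a spare chip alongside, acidify it first and check that it stays clear.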